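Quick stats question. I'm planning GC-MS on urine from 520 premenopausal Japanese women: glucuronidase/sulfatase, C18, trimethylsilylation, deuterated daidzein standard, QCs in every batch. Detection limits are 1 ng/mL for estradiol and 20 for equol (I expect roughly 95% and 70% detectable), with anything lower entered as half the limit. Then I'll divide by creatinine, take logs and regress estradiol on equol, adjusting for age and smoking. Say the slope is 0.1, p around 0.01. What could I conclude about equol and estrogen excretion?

With about 30% of equol values entered as 10 ng/mL, I'd first ask whether the substitution could produce that slope. Equol is unusually forgiving here, because only some people have gut bacteria that make it, and producers often excrete hundreds or thousands of ng/mL. Your nondetects will mostly be nonproducers or women who ate little soy recently, so they belong at the bottom of a very wide range. Calling them 10 when they are really 3 or 15 could shift the slope somewhat, but wouldn't by itself link equol to estradiol.

To manufacture a link, the errors would have to line up in both variables. That can happen when both analytes are undetectable, since you then divide two constants by the same creatinine. But that involves at most 5% of your sample, about 26 women, and nearer eight if nondetection is independent. As a rough estimate, with natural-log variances of 0.5 for creatinine and 3 for equol, their shared variation would add 0.05 × 0.5 / 3 to the slope, or under 0.01. That is well short of 0.1, so I'd keep your planned analysis.

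A log-log slope of 0.1 means that each doubling of equol goes with about 7% more estradiol. Your p value implies a 95% confidence interval of roughly 2% to 13%, and a partial correlation near 0.11, so equol accounts for only about 1% of the remaining variance. Because you hydrolyse the conjugates, this describes total urinary estradiol, and as a cross-sectional comparison it doesn't establish cause.

You could conclude that, among these premenopausal women, higher equol excretion is weakly but significantly associated with higher creatinine-corrected estradiol excretion, by about 7% per doubling, after adjustment for age and smoking.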